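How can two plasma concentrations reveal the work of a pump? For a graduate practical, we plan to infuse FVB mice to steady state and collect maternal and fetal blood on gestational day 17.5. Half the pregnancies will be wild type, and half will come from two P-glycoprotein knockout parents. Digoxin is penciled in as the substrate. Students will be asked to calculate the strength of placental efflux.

Take a simple model with maternal concentration M and fetal concentration F. Let A be clearance into the fetus, B be clearance out by all other routes, and P be clearance out through P-glycoprotein.

At steady state, entry equals exit, so A × M = (B + P) × F. The wild-type ratio F/M is therefore A/(B + P). In knockouts it becomes A/B, provided A and B stay the same. Dividing the knockout ratio by the wild-type ratio gives R = 1 + P/B.

R thus describes the pump's effect on one particular drug at one barrier. In late-pregnant FVB mice, digoxin gives a placental R near one, even though deletion multiplies its maternal brain-to-plasma ratio by about forty. Students would infer almost no placental pumping. Paclitaxel gives an R of seven to eight on day 17.5 in this strain, showing that inference to be false.

Canceling A and B also requires equal gestational ages, because plasma protein binding changes as pregnancy advances. Run the practical with paclitaxel, sample both genotypes on day 17.5, and have students report R.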